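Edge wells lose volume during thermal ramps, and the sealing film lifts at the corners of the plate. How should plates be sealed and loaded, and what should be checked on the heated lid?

Use an optical film rated for qPCR, press it down firmly with an applicator, and keep samples out of the outer wells until the seal is proven. Lifting corners usually mean poor adhesion, a plate that warps on heating, or uneven lid pressure, roughly in that order.

Choose a plate specified for your block, ideally with a rigid polycarbonate frame, which warps much less than plain polypropylene. Load 20 to 25 µL per well for 96 wells or about 10 µL for 384, and fill unused perimeter wells with the same volume of buffer. Keep the rims dry, since liquid, especially with detergent or glycerol, spoils adhesion.

Seal at room temperature with the plate in a support. Lay the film on without stretching it, work from the centre outwards, then go firmly around the perimeter and each corner. Pressure-sensitive film needs real force, and every rim should show as a complete ring. Tear off the end tabs, spin for a minute at about 1,000 g, and check for bubbles.

Check that lid heating is on, usually at 105 °C, and reaches temperature before the ramp. With the instrument cool, look for adhesive residue on the lid and debris in the block, and confirm that the plate sits flat with the correct adapter. Set the lid pressure if adjustable, and use a compression pad only if the manufacturer calls for one. Droplets under the film suggest a cool lid, while dry, depleted wells suggest a leak.

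Test with a plate of dyed water, weighing it before and after a ramp and inspecting the edges. If the same corner fails with fresh plates, have the lid alignment serviced. If all corners still lift, switch to heat sealing or optical cap strips. Ending the ramp about 15 °C above your highest melting temperature also reduces losses.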